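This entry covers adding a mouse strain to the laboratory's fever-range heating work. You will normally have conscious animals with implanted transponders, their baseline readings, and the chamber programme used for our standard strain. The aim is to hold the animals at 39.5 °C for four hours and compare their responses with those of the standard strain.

1. Start two or three mice about 5 °C below the standard chamber setting. Strains can differ by that much, so the standard programme can overheat them.
2. Do this even if they rest cool, because baseline does not predict heating.
3. Read every five minutes until stable, adding 0.5–1 °C only after a plateau below target. Earlier increases risk overshoot.
4. Reduce the heat near 40 °C. For safety, remove and cool any mouse that is distressed or reaches 40.5 °C.
5. Keep the setting that holds every animal at 39–40 °C, since fair comparisons require equal body temperatures.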